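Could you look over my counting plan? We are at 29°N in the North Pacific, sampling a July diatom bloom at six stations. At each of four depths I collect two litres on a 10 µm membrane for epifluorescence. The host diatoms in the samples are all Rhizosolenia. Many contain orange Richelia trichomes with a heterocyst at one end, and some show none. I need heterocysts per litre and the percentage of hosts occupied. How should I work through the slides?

You can get both numbers directly from your membranes. The case that calls for more work is Hemiaulus hauckii, whose symbionts in this region can fluoresce only red and vanish on a filter, so that live cells must be crushed on glass. Your hosts are Rhizosolenia, in which Richelia shows orange on filters, just as you describe.

First, scan each whole membrane in adjoining strips, keeping the illumination and magnification consistent. For every host, write down how many trichomes and heterocysts it contains. Enter clearly visible hosts without trichomes as negative, and list obscured cells separately.

Next, divide the heterocyst total by two litres to obtain the concentration. If a membrane is too crowded to read completely, count random fields and scale by the ratio of filtration area to area examined before dividing.

Finally, divide occupied hosts by hosts scored and multiply by 100. Report each depth separately with its raw counts, and use replicate bottles where possible to estimate uncertainty. Your present preparation is suitable for all of this.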